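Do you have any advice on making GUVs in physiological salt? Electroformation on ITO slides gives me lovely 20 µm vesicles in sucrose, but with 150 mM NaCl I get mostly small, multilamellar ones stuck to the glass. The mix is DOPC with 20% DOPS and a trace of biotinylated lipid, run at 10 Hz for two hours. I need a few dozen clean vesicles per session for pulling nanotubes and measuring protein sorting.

I'd switch to PVA-assisted swelling, which copes well with salt and charged lipids. Electroformation at 10 Hz works poorly at this ionic strength.

- Dissolve 5% high-molecular-weight, fully hydrolysed PVA in water at 90 °C. Spread it thinly on a clean coverslip and dry for 30 minutes at 50 °C.
- Spread 10 to 20 µl of lipid at 1 mg/ml in chloroform, then dry under vacuum for 30 to 60 minutes.
- Add about 300 µl of your saline buffer containing 50 to 100 mM sucrose and leave for 30 to 60 minutes at room temperature.
- Tap gently, collect with a cut tip, and dilute into saline with glucose replacing sucrose so that the vesicles sink.

For tube pulling, make the outside about 5 to 10% hyperosmotic to provide slack, and passivate the glass and pipette with beta-casein. Use the vesicles that day, rejecting unusually bright ones, which are probably multilamellar.

Residual PVA can affect membrane mechanics, so check that tube force against the square root of tension gives a bending rigidity near 20 kT. If it doesn't, electroform on platinum wires at 500 Hz, accepting a lower yield. If you only need salt outside, the simplest option is to keep your sucrose protocol at about 280 mOsm/kg and dilute into saline afterwards.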